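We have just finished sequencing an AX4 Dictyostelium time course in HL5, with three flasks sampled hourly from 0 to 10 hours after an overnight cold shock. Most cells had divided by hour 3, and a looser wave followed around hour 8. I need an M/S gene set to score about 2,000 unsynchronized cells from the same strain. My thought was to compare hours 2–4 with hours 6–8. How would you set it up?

Make hours 5–7 your provisional M/S group and hour 3 your G2 reference, and drop hours 0–2 from the comparison. Your proposal would probably run backward. Ribosomal and other growth transcripts crest at hour 3, whereas normal M/S markers crest ahead of the second wave and fall by hour 8. Few rise before the first wave, possibly because of the cold.

For every adequately detected gene, calculate 100 × hourly normalized expression ÷ its sum over time. Require maximum − median > 1.5 median absolute deviations, then sort by peak hour.

Cluster the 2,000 cells independently, taking markers at AUC above 0.8 for the cytokinesis and translation clusters. Finalize the windows with hypergeometric tests against each hour's genes, over a background measured in both experiments. Then select genes peaking in your M/S window and significantly above the reference, checking that ribosomal genes do not dominate.

Roughly 30% of cells may score high, probably because late G2 is included. Support for these hours is slim, so verify with a PCNA reporter if you can.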